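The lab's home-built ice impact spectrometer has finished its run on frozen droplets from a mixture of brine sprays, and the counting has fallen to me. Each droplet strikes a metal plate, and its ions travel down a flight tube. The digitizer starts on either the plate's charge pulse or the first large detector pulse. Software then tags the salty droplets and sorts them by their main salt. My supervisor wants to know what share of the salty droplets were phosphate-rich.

Two ways of starting the digitizer could mean two different mass ranges. I need to find out whether we save any samples from before the detector pulse. If we don't, a sodium-triggered trace has no sodium line.

That matters on Cassini's Cosmic Dust Analyzer, where phosphate grains without Na⁺ apparently miss the salt-rich class, while clusters keep chloride and carbonate grains in it. The shortfall there is probably close to threefold, but the evidence is slight and our factor will be our own.

I'll truncate plate-triggered traces just past 23 u and feed them to our software, then tabulate the real labels by start signal. If every subtype is recognized equally well in both modes, I can pool them. If phosphate selectively disappears, I'll use p = k/N, where N counts plate-triggered salty droplets and k counts the phosphate-rich ones among them, with an exact binomial interval. The pooled value will serve as a low estimate.

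This assumes that composition doesn't affect which trigger fires. I'll also search the untagged, detector-triggered traces for the missing phosphate droplets.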